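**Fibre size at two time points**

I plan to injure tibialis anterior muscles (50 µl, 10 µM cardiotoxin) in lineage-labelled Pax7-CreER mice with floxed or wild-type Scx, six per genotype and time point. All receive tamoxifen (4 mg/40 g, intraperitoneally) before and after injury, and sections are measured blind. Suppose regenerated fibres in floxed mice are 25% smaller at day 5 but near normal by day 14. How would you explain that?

Let's put the two measurements on a growth curve. Satellite cells expand mainly over the first three or four days, fusion is well under way by day 5, and the new fibres then enlarge quickly before slowing towards their mature size. If area is rising by roughly 20–30% a day around day 5, a 25% deficit represents only a day or so of delay. By day 14, growth might be a few percent a day, so the same lag would barely show.

We should ask whether cells that escaped excision could produce the recovery instead. The lineage label reports recombination at its own locus, so it doesn't guarantee loss of both Scx copies. However, repeated tamoxifen at 100 mg/kg normally recombines most satellite cells, and dosing after injury gives remaining Pax7-positive cells another chance.

Suppose, roughly, that 10% escape. If mutant cells yield 25–30% fewer descendants, escapers rise to only about 13% of the pool. To supply half the nuclei, they would need a ninefold advantage, or about three extra doublings. That requires a severe mutant defect, which sits poorly with fibres already reaching three quarters of control size by day 5. Escapers could soften the deficit, especially as nuclei share cytoplasm after fusion, but we don't need them to explain its disappearance. Measuring deletion in sorted labelled cells would put a number on this.

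I would read the result as a modest delay in regeneration after Scx loss in the satellite cell lineage, followed by catch-up as control growth slows. Scx would then contribute to timely early fibre formation or growth, while near-normal size remains attainable in these mice. Size alone doesn't tell us which step slowed, so we would use EdU and myogenin around day 3, and nuclei per fibre at day 5, to separate proliferation, differentiation and fusion.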